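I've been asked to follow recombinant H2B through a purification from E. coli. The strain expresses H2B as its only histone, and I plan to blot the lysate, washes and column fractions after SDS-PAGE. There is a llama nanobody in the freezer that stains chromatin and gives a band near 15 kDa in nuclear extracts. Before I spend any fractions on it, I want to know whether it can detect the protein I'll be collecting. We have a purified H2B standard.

Does the extract band tell me that it will work? It doesn't, because a histone-sized band can depend on two proteins. Chromatibody binds the H2A–H2B heterodimer and neither histone alone, and it still gives such a band on a denaturing western, although that blot behavior rests on unquantified images of one nanobody. If my job were to name this nanobody's target, I would run the pair beside the single histones and confirm any partner dependence by overlay and ELISA.

But my fractions will contain H2B with no H2A anywhere. A reagent that needed the dimer would be as useless to me as one that bound an unrelated protein, so I don't need to tell those cases apart. Purified H2B alone is exactly the right test.

I'll blot a dilution series of the standard across the amounts I expect, with nuclear extract as a positive control and untransformed E. coli lysate for background. If the standard gives a clear band and the background is clean, I'll use the nanobody. If only the extract reacts, I'll switch to a conventional H2B antibody.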